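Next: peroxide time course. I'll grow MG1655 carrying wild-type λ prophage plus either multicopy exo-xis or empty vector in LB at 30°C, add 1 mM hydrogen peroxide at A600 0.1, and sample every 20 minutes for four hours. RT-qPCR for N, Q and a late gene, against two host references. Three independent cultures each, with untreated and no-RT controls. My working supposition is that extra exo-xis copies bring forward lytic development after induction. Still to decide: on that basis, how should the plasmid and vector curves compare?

The exo-xis curves should be shifted earlier than the vector curves. In both strains, N should rise first, then Q, then the late gene, although 20-minute sampling may not separate N from Q. The plasmid strain should be higher at matched times during the rise and should peak or level off sooner. The vector may catch up or cross it later, since earlier development doesn't require a higher peak.

Peroxide damages DNA, activated RecA promotes CI self-cleavage, and transcription starts from pL and pR. N allows read-through to Q, and Q permits late transcription. If extra exo-xis copies speed up derepression, all three transcripts should move forward together. If they act further downstream, N could start on time while Q or the late gene comes up early. Untreated cultures should stay near baseline.

Could growing at 30°C instead of 37°C erase or reverse the difference? That would need a step in the exo-xis effect that is sharply temperature dependent, and I have no reason to suspect one. The prophage has wild-type CI, so there is no thermal switch as there would be with cI857, and both the SOS response and λ lytic growth work well at 30°C. Development will be slower, very roughly by a factor of one and a half to two, but both strains share that slowing. It should, if anything, spread a timing difference over more samples, and four hours leaves room to see the rise. I'll keep 30°C.

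I'll normalise each transcript to the two host references, express it relative to the matched untreated culture, and compare onset and time to half-maximum across the three replicates. The supposition predicts consistently shorter times with exo-xis, with the lead carrying through to the late gene.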